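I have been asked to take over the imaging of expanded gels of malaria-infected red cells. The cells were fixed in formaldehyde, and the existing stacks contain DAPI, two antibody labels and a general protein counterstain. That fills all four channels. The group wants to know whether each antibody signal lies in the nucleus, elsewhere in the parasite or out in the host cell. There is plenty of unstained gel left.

I need compartment boundaries without a fifth channel, so the counterstain must supply them. With DyLight 488 NHS ester, that depends on the diluent. My instinct is to keep albumin away from an amine-reactive dye, but plain PBS emphasises protein-dense structures such as rhoptries. In 3% BSA/PBS, the dye outlines the red cell membrane, parasite plasma membrane and nuclear envelope.

After blocking, primary antibodies and washes, I will mix the ester at 10 µg/mL in 3% BSA/PBS with the secondaries and DAPI. The BSA must be in that tube, because blocking alone leaves the protein-density pattern. The gels get 2.5 hours of gentle shaking in darkness at room temperature, three 10-minute PBS-Tween washes and re-expansion in water. Then I will take Airyscan stacks at 0.2–0.3 µm spacing. Where nuclei crowd together, subtracting the NHS channel from DAPI should help separate them.

The evidence is limited and the mechanism unknown, so I won't call this a lipid stain. I will first try both diluents on pieces of one gel, judge the outlines in single slices and record each image's diluent.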